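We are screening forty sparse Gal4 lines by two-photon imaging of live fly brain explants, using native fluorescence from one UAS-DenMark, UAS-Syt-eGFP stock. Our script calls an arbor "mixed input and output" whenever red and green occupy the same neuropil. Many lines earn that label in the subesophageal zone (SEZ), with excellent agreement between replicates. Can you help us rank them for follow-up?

Suspend those SEZ calls before ranking anything. Your shared reporter can give aberrant green signal there, so recurrence across unrelated lines suggests background, regardless of sparseness or replicate agreement. Outcross the stock to flies lacking Gal4 and image their progeny's explants under identical two-photon settings. Let their variation set your cutoff, then rank only signal above it that follows each line's branches in single planes. Real terminals may remain. The evidence is qualitative and may not extend to live fluorescence, so drop this concern if the control SEZ is dark.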